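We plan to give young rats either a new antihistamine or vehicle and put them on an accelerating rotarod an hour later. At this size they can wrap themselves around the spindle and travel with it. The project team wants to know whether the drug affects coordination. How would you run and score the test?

Most people would time falls or stop at the first ride around. The former blends two phases, while the latter discards one. Myt1l+/- mice differ from controls mainly after that first rotation, so check for this possibility in your rats.

In each trial, record the first complete passive turn, the number of turns and the fall time, capped at 300 seconds. Without a turn, the trial's end supplies both times. Compare treatments at both endpoints to locate any gap, and examine body weight, grip and beam crossing before attributing it to coordination.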